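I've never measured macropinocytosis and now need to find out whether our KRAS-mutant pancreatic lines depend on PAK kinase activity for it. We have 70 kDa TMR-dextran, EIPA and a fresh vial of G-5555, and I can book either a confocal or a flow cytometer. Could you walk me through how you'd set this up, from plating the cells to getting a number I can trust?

I'd use the confocal, since it distinguishes macropinosomes from dextran stuck to cells. Check that your dextran is lysine-fixable, and image live if it isn't.

- Plate on coverslips to reach 60 to 70% confluence, then serum-starve overnight.
- Pretreat for an hour with G-5555 (0.1, 0.3, 1 and 3 µM), EIPA (50 µM) or matched DMSO.
- Add 1 mg/mL dextran, spun to remove aggregates, for 30 minutes at 37°C with drugs present. Include no-dextran and on-ice controls.
- Wash five times in ice-cold PBS, fix in 4% formaldehyde, and add DAPI and a cell outline stain. Avoid detergent, which releases dextran.
- Choose ten fields per condition without viewing the dextran, and collect short z-stacks at 63x with fixed settings.
- In Fiji, apply one threshold throughout and divide puncta area by cell area. Average each of three independent experiments separately.

Pilot with DMSO and EIPA alone, ideally including MIA PaCa-2 as a positive control. EIPA should remove most puncta.

Blot parallel wells for phospho-MEK1 S298 to confirm PAK inhibition. Unchanged uptake despite lost phosphorylation argues against needing group I PAK activity. Uptake falling at the same doses suggests dependence, which you should check with PAK1/2 siRNA.

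Inhibited PAK may also act as a scaffold, driving excess PI3K signalling that exaggerates the drop. This varies between lines and labs, so check phospho-AKT and cell spreading. Whatever those show, test whether 10 µM LY294002 restores uptake, which would implicate PI3K. That test is uninformative if LY294002 alone blocks uptake, as it often does.

Once imaging validates the assay, flow is quicker for comparing many lines, using median fluorescence of live single cells minus the on-ice background.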